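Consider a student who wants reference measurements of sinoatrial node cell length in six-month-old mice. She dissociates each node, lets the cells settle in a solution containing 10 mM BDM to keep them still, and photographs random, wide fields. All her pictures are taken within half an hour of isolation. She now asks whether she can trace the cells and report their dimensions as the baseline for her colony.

The usual approach is to quiet the cells with BDM and trust their shape, and its flaw appears when they go into culture. Over about 40 hours, adult mouse node cells in BDM become shorter and rounder across the dish, as they would with no uncoupler, while a handful stay deceptively handsome. For that job you would choose 20 µM (S)-nitro-blebbistatin, which keeps both length and spindle fraction. Ordinary blebbistatin near 6.5 µM keeps length at the cost of a few spindles. Labs have had mixed results, so you would confirm your choice on whole fields of your own cultures.

But look at her clock. Her pictures were finished within half an hour. These are fresh cells, and there has been no period in culture during which that deterioration could develop. She has no reason to change drugs or repeat anything.

So she goes ahead. She traces each midline, states whether she included rounded cells, and reports the lengths as her baseline, expecting an average somewhere around 90 µm.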